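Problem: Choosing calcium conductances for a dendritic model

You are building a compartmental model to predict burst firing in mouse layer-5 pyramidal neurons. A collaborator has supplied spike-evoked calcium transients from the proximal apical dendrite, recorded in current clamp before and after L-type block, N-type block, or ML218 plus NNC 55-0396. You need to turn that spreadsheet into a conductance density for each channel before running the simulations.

Caution: Scaling conductances to 1 − drug/control can build drug-induced spike changes into the model. The T-type cocktail can lower the dendritic spike, so calcium lost from other routes gets credited to T-type channels. N-type block can remove BK potassium channel activation, broadening the spike enough to raise calcium and conceal real N-type entry.

Action: Before fitting, request voltage imaging at the same site with the same drug delivery. Compare heights and peak-aligned waveforms. These effects vary between laboratories and preparations, so verify them in your collaborator's cells.

- If the spike is unchanged and block is selective, fit to the reduction as an approximate share of influx.
- If the spike is smaller, leave that conductance unresolved and request a chemically unrelated blocker.
- If calcium increases or the spike widens within 0.5 ms of its peak, repeat with 1 μM iberiotoxin already present. Match 1 − (signal in both drugs)/(signal in iberiotoxin) to simulations with BK disabled.

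If voltage data are unavailable, label the values as drug-sensitive fractions and treat burst predictions that depend on them as provisional.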